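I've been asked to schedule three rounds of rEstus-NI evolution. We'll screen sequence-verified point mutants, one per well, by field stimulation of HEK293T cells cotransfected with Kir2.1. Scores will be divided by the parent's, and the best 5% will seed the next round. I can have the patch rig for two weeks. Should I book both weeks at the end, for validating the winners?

Losing track of which mutation gave which signal would be the obvious fear, but one verified clone per well takes care of that. What nags me is that every round selects in the presence of the same helper protein. Selection rewards whatever raises the score. If the helper hampers the candidates, escaping it counts as improvement, and repeated rounds compound the reward.

Our helper is Kir2.1, and it takes about half of this parent's response, probably by lodging against the voltage-sensing domain. A single substitution can bring that loss down to about 15% or up to about 65%. I could spend three rounds breeding Kir2.1 resistance while throwing away better sensors. Dividing all scores by one parental value leaves their order unchanged, and final validation would only examine the survivors.

So one rig week has to come before round one. Kir2.1 flattens the sensor's curve and pushes it positive independently of conduction, and I need a gentler way to set the resting potential. I'll start with chicken Kir2.2. It interferes little, but I still have to find a DNA dose that hyperpolarizes our cells enough. At that dose I'll clamp the parent and several variants from −120 to +80 mV, alongside channel-free controls. I'll release the library once losses and midpoint shifts prove small and the variants keep their order, and save the second week for the winners.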